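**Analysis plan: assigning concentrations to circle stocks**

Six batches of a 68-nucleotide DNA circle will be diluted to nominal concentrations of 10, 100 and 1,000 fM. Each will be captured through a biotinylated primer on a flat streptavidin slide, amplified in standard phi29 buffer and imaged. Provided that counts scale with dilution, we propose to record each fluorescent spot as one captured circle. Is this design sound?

The design needs amending. Standard buffer can give dim, spread products with several peaks, and the resulting miscounts can still scale with dilution. We will amplify with 15% PEG 4000, without compaction oligonucleotides, because this can yield about one bright, round spot per captured circle. Since coatings and mixes may differ, no-PEG wells will run alongside at identical settings. Digital PCR across the ligation junction will estimate capture as input minus unbound circles. We will assign concentrations only after calibrating total spots against that estimate.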